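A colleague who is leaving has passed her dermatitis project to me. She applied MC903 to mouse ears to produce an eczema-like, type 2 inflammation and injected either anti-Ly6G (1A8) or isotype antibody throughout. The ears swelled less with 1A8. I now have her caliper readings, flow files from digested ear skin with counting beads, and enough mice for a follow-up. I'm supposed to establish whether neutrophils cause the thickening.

I could show that neutrophils fell and stop there, but MC903 draws plenty of eosinophils into skin. In inflamed lungs, eosinophils can display Ly6G and be lost during 1A8 treatment. That evidence is limited and may not carry over to ears, so I have to look for myself.

First, I'll stain cells from inflamed ears of mice that have had no 1A8, setting the Ly6G threshold with a fluorescence-minus-one control. Healthy skin might not show the same expression.

Next, I'll rebuild her gates without Ly6G. The injected antibody covers the epitope, and defining eosinophils as Ly6G-negative would throw away the ones I'm worried about. Among CD11b-positive leukocytes, I'll use Siglec-F and high side scatter for eosinophils, and intermediate Ly6C without Siglec-F for neutrophils. Cytospins of sorted cells will tell me whether those gates work in skin.

Then comes the number on which everything turns, which is eosinophils per ear. Percentages won't do, since removing neutrophils inflates every other population's share. I'll work out 100 × (1 − treated count / isotype count) to get the percent loss of eosinophils, neutrophils and CD4 T cells.

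If only neutrophils fell, I can argue that they contribute. If eosinophils fell too, the spare mice go to anti-CCR3 and a matching isotype. I must see neutrophils untouched and eosinophils reduced at least as far as with 1A8.

Ears that still swell fully after anti-CCR3 would support the neutrophil explanation. Thinner ears would mean that missing eosinophils might account for her result, and I'd need 1A8 in an eosinophil-deficient strain to expose any separate neutrophil effect. If neither antibody works on repetition, I'll turn to CD4 T cells and IL-13.

Counts won't tell me whether eosinophils were depleted directly or just lacked neutrophils to recruit them. For now, my summary will say that anti-Ly6G reduced swelling, implicating Ly6G-expressing cells that may include both populations.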